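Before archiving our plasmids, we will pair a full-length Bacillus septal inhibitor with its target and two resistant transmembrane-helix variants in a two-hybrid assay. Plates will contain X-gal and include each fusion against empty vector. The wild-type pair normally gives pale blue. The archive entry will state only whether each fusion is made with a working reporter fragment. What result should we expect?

Comments. A fusion producing colour by itself would be caught by the empty-vector pairings. This does resemble a setting where a reporter conceals a defect: for unknown reasons, full-length colour can persist when helix substitutions abolish septal recruitment. That misleads only if colour is taken as evidence of normal binding or recruitment. Your entry claims neither. Partner-dependent blue requires both reporter fragments to be made and functional, whatever happens at a Bacillus septum.

Pale blue is plausible for both variants, though not guaranteed, and would answer your question. Run the plates as drafted.

1. Spot all pairs and controls together.
2. Record fusions as made wherever colour exceeds the controls.
3. Blot any white pair, since white could mean either missing protein or lost interaction.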